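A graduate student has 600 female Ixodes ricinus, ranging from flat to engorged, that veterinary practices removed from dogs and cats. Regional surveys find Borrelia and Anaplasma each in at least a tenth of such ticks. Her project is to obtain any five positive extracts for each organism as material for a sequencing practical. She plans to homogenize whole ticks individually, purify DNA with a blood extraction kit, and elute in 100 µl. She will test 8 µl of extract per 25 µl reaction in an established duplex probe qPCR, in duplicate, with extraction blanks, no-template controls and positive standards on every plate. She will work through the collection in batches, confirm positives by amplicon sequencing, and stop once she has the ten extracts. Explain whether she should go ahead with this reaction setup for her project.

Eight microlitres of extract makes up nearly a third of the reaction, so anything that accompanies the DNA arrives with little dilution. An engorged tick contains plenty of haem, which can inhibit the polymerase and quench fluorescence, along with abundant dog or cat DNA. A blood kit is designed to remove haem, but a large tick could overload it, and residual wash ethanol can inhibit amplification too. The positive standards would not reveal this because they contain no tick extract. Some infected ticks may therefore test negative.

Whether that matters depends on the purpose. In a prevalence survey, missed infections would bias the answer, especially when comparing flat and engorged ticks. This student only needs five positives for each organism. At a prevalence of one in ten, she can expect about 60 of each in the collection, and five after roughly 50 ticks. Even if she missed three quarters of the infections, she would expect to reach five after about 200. With 600 available, she can absorb that even if flat ticks fail as often as engorged ones. The true failure rate may differ between laboratories and would need checking before anyone quoted a prevalence, but her stopping rule already deals with it, because she keeps going until she has enough. Competition between the two assays in a coinfected tick would likewise only lose her a candidate.

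Could inhibition make an extract that she keeps unsuitable? Each one will already have amplified and yielded the expected sequence, which is what the practical requires of it. Her extraction blanks and no-template controls address contamination, and the duplicates help expose sporadic signals. The screen consumes only 16 µl, leaving about 84 µl for confirmation and teaching.

Since she draws no conclusion from the negatives, she should go ahead with 8 µl in each 25 µl reaction. Provided the regional figures roughly apply, she is very likely to have her ten extracts well before the collection runs out.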